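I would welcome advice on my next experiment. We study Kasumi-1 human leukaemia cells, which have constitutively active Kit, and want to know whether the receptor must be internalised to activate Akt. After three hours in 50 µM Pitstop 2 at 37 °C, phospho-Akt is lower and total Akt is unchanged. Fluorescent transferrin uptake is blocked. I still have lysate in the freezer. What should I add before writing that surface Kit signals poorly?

Blot that lysate for Kit first, because you may have lost the receptor. In mast cells, clathrin blockade appears to reroute mutant Kit through a filipin-sensitive pathway that degrades it within about three hours. That alone could lower phospho-Akt, and your transferrin assay cannot tell you where Kit is or how much survives.

Next, treat cells for three hours with DMSO, 50 µM Pitstop 2, 1 µg/mL filipin, or both drugs from the start. Use fresh filipin and keep it dark. Fix and stain half of each sample for Kit, and lyse the rest. Resolve the mature band near 160 kDa from the immature band near 145 kDa, and normalise it to a cytosolic loading control.

Interpret the ratio of phosphorylated to total Akt only if the combination leaves Kit at the membrane with its mature band near the DMSO level. Check filipin alone too, since disturbing cholesterol can affect signalling.

Other groups' results are mixed, and leukaemia cells may behave differently, so let these four conditions establish whether the double block works for you.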